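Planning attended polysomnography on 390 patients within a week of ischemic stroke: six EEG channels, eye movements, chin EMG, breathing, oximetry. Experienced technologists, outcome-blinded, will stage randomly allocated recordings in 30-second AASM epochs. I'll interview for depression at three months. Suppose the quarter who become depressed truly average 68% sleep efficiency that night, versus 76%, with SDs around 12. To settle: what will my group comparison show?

Let's put the numbers up first. We have about 98 depressed patients and 292 others. With an SD of 12, the standard error of their difference is about 1.4 percentage points, so the eight-point gap is around 5.7 standard errors.

Now we ask whether it matters who scores the recording. Technologists do disagree, and stroke-related EEG slowing can make staging harder. But sleep efficiency depends only on distinguishing sleep from wake, so disputes between N1, N2 and N3 leave it untouched. We might roughly expect scorer differences of a few points. Because recordings are randomly allocated and scorers are blind to outcome, a generous scorer raises both groups alike, adding noise without manufacturing a gap.

How much noise could we tolerate? Suppose scoring adds an SD of four points that isn't already included in our 12. The total becomes 12.6, and the gap is still about 5.4 standard errors. To bring power down to 80%, we would need the total SD to double, which requires scoring error of about 20 points. That is implausible for experienced technologists with this montage.

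So we should see clearly lower sleep efficiency in those who become depressed, about 68% versus 76%. We expect a difference near eight points, a 95% confidence interval of roughly 5 to 11, and a standardised difference of about 0.67, with p very probably below 0.001. The individual values will overlap considerably, but we have better than 99% power to detect the group association.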